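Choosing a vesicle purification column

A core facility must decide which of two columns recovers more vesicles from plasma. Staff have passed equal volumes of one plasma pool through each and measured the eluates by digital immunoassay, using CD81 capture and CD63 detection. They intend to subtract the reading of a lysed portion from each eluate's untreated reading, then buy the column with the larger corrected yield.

The ranking depends on whether lysis actually abolishes the vesicle signal. With Tween-20 at up to 15%, readings can approach three times their starting value, probably because additional fragments retain both markers. Subtraction could then give negative yields and reverse the choice.

Use about 20 minutes of chilled sonication, without detergent, for each eluate. At equal inputs and elution volumes, compare the columns on untreated minus sonicated signal. This treatment has had little validation across preparations, so first confirm with a time course that each eluate's reading flattens near the blank.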